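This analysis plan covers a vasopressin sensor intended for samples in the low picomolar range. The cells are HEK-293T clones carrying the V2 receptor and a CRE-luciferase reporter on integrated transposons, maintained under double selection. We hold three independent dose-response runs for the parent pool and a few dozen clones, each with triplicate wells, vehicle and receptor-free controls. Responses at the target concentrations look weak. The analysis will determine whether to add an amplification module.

The deciding step is to test whether any clone gives graded responses across the target range that exceed its vehicle mean plus three standard deviations in each run. We will take those results at face value. Sensitivity can be badly understated when receptor and reporter are transiently co-transfected, and such data would call for a stable pool before any decision. These cells already have both components integrated and selected, so no change of format is needed.

For each run, we will fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c denotes vasopressin concentration and h the Hill slope. We will check that both plateaus are defined and summarize log EC50 across runs. A low EC50 alone will not count as success, since with h = 1 a concentration one tenth of the EC50 yields only 9% of the response range.

If a clone passes, we will verify it with an antagonist, in sample matrix and across passages. If none passes, we will proceed with the amplification module.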